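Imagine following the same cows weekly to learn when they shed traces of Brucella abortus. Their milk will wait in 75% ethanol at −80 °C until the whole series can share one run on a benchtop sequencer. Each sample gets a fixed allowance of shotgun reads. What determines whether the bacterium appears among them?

Reads sample DNA roughly by mass. With N reads, target mass B and dominant host mass H, expect about NB/H target reads. Extracting more of everything changes nothing.

Selective host lysis and digestion retain fractions b and h, giving NbB/(hH) while host DNA still dominates. The gain is b/h, so even leaky bacteria benefit provided they lose proportionally less DNA.

That sequencing gain is unmeasured after ethanol storage, but detection with HostZERO holds at a few tens of B. abortus cells per mL. Therefore, deplete every weekly sample and sequence blanks alongside.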